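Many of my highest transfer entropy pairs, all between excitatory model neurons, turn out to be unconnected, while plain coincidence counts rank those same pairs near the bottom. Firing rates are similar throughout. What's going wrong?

Most likely, transfer entropy is detecting anticorrelation. It measures how well one cell predicts another regardless of sign, and with similar firing rates, a very low coincidence count suggests the target fires less than chance after the source. Between excitatory cells, simply lacking a connection can do this, if the target gets less excitation than usual when the source is active. The source could also drive an interneuron that inhibits the target, or the two cells could belong to competing groups or fire at opposite phases of a rhythm.

Plot cross-correlograms for about twenty of these pairs, using 1 ms bins over ±50 ms. A dip just after the source spike suggests disynaptic inhibition, which you can check by looking for strong paths through interneurons in your weight matrix. A broad or repeating trough spanning zero points to shared network activity. If you instead see a peak outside your coincidence window, the two measures are looking at different lags, and you are probably detecting an excitatory chain or common input.

For either kind of dip, give each score the sign of the pair's lagged correlation, and keep only positive pairs before choosing your cutoff. If delays vary, take the sign at the cross-correlation peak, since real synapses can look negative at the wrong lag, and check that your known connections survive. Save the negative pairs, but don't treat them as proof of inhibition.

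If false positives remain, require an excess over surrogates jittered by about ±10 ms, condition on population activity, or fit a coupled Poisson GLM that includes the interneurons.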